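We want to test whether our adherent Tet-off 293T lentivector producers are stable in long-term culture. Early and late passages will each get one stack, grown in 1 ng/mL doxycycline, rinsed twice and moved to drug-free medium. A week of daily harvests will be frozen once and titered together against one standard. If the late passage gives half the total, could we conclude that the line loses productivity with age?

Best answer: Most people would ask about drift in the titration, but assaying everything together against one standard deals with that.

I'd look at the point where two easily dislodged layers are washed separately and then assumed to be equally intact. Introducing liquid can defeat a bond that seemed sound until then, leaving less working material than you think. Membrane chemists see newly deposited filter coatings come away in water, probably through poor contact with the backing, and the resulting leaks can pass for chemical decay.

Your cell sheet could mislead you similarly, with handling damage passing for biological decline. Rinsing these producers tends to depress the multi-day total and widen differences between vessels, probably by loosening the cells. If the older culture gets the harsher rinse, you might impose a needless passage limit. So no, that result wouldn't establish instability.

Run the comparison without any rinse, whether buffer or medium. At your doxycycline concentration, ordinary feeds dilute the drug enough to induce. Set up, say, three stacks per passage, drain them gently, and immediately add warm, doxycycline-free medium slowly, using the same fill within 0.16–0.24 mL/cm². Discard and replace it the next day. From 48 hours, measure titer and shed cells in each daily harvest, and compare passages on cumulative yield per area.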